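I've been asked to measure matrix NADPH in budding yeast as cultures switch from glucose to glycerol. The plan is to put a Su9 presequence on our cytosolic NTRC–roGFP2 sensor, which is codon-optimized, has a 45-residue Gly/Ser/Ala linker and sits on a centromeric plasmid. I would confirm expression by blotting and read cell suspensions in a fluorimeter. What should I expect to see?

I notice that the sensor has membranes to cross, while my only check shows that it gets made. Transport can fail with a perfectly good address, depending on the cargo and the cell's condition. I remember that in dark-incubated leaf cells, a protein bound for the chloroplast's internal membranes can get no further than its fluid interior, probably because insertion requires a light-driven proton gradient.

If mine stalls, I could have a strong band and a bright suspension, and still be attributing cytosolic behaviour to the matrix.

I have a specific reason to suspect this. The 45-residue fusion fails to accumulate in human mitochondria and plant chloroplasts, whereas the 30-residue one reaches both and responds equally to NADPH. The reason is unknown, so I can't be sure about yeast, or count on Su9 to overcome it. I'll make 30 residues my main construct, with 45 alongside under the same presequence, and image both against a mitochondrial marker. Successful targeting should show matching tubules. I'll switch carbon sources only with a version that localizes and still responds.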